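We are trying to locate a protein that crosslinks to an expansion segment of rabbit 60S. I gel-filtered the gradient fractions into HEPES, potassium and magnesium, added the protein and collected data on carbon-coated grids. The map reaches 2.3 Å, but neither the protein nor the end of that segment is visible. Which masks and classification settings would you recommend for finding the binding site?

Make new grids before designing masks. Gel filtration took away the sucrose, which can leave a free subunit's outer rRNA disordered, even on carbon with a well-resolved interior. Classification cannot recover a binding site that has been damaged.

Skip that column, hold sucrose near 12% during concentration, and arrange for 1.2% after adding protein and diluting. Bracket that value, since it comes from sparse human data. Then compare old and new reconstructions at 6 Å with identical particle counts. If the segment emerges, search for your protein in the new dataset.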